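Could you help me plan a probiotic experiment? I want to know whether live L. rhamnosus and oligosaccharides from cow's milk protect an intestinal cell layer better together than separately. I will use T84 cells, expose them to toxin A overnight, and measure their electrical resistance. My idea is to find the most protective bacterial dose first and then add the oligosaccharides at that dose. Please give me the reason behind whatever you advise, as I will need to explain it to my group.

Choose the dose with the oligosaccharides already present. Alone, the bacteria protect weakly and do best near 10⁷ cfu/mL. Together, the two do best at a starting 10⁵, and lose all protection above 10⁷. Your sequence would put you about a hundredfold too high.

Run tenfold steps from 10⁴ to 10⁸, with and without oligosaccharides, directly on the cells in antibiotic-free medium. Pretreat for 2 hours and challenge for about 20. Include toxin-only and oligosaccharide-only controls, with 20% MRS broth as a positive reference.

You can tell your group that the dose pattern is established for one strain on this cell line, but its cause is unknown. At the working dose, bacteria, oligosaccharides and cells generate a soluble protective activity that has not been identified. Do not present acid as the explanation for failure at high doses. Protective cultures themselves reach about pH 5, and neutralizing their spent medium weakens the activity, although lactic acid alone does not protect.

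Take the inoculum at which the challenged combination retains most resistance, confirm it, and make your comparison there.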